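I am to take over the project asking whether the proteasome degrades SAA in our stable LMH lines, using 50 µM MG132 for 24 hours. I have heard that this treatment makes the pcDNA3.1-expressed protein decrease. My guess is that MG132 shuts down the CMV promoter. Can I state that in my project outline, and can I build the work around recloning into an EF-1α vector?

The decrease itself is safe to write down. Under this treatment, LMH cells lose wild-type and R90S SAA mRNA, and the protein dwindles inside and outside the cells, at least partly for lack of message.

I can't state my explanation as fact. CMV suppression is plausible, but so are faster mRNA decay, disturbed general transcription and toxicity from a long, heavy dose. Steady endogenous NF-κB mRNA relative to GAPDH doesn't choose among them. Nor is EF-1α a proven escape, so recloning could cost weeks and leave me with the same problem.

What I need is SAA RT-qPCR, on DNase-treated RNA, for every lane I intend to run, vehicle included. I'll start with 2 and 10 µM for 6 hours, in the hope of raising polyubiquitin while keeping the message and viable counts intact. Wherever the message falls, I won't use the band to argue about degradation.

My outline will describe the drop and leave its cause open. I'll keep the current vector, and use a short chase if neither dose passes.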